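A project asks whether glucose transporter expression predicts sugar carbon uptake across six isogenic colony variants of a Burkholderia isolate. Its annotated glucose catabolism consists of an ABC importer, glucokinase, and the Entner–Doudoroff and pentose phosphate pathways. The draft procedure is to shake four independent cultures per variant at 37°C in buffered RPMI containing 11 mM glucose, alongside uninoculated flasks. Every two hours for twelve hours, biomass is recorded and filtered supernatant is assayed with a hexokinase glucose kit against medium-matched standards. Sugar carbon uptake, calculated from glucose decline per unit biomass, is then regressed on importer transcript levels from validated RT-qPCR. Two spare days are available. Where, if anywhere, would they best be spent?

A hexokinase kit measures how much glucose remains in the medium, so its decline equals carbon uptake only if the missing sugar has entered the cells.

Suppose importer transcripts correlate well with glucose decline. Greater import would produce that pattern, but so could greater oxidation outside the cytoplasm in variants with generally elevated glucose metabolism. Many Burkholderia oxidize glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate in the medium and be consumed later. Neither registers in the kit, so both would be counted as carbon taken up while still outside the cell. Shaken cultures with 11 mM glucose offer favorable conditions for this route.

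Suppose instead that there is no correlation. Expression might truly be a poor predictor, or differences in oxidation might obscure a real relationship. An isogenic background does not prevent this, since colony variants can differ widely in regulation. The annotation lowers the risk somewhat, but the relevant membrane dehydrogenases can carry generic labels and be omitted from a pathway summary. Buffering could also conceal the acidification that would otherwise give them away.

Other explanations are well covered. Uninoculated flasks reveal evaporation and abiotic loss, matched standards handle interference from RPMI, and four independent cultures with repeated biomass readings address culture variation and unequal growth. The RT-qPCR is already validated. More replication would only sharpen a quantity whose meaning remains uncertain.

The two days are best spent growing all six variants under the planned conditions and measuring gluconate and 2-ketogluconate alongside glucose in early, middle and late supernatants, for example by HPLC with standards that confirm separation. An endpoint alone could miss acids that appear and are then consumed. If the products are negligible relative to the glucose lost, run the draft unchanged. If they are substantial, measure them throughout and subtract them, mole for mole, from glucose loss before the regression, recognizing that the corrected uptake may include carbon entering as acids through other transporters.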